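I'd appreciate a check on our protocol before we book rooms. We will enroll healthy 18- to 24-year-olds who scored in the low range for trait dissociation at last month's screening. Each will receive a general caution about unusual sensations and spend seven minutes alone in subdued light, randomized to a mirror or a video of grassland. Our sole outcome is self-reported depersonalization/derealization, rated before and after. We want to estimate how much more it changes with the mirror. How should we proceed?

Your grassland video is a reasonable control here. I would object if you were enrolling average or high trait dissociators, whose depersonalization/derealization (DPDR) goes up when they watch nature video alone in dim surroundings. I would also object if absorption were an outcome, since video increases that even in low scorers. But you are enrolling only low dissociators and measuring only DPDR, and they show no detectable rise in it with video.

Use one room, one light setting and one script for both groups, and give the ratings at the same points in each session. Calculate every participant's change from baseline. Report the mean change in each arm, followed by the difference between arms and its confidence interval.

Be prepared for a small or absent difference, because mirror gazing does not reliably raise DPDR in low dissociators either. That would be an answer about this population, and no reason to blame the video. Choose a sample size that gives a usefully narrow interval, and book the rooms for the protocol as written.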